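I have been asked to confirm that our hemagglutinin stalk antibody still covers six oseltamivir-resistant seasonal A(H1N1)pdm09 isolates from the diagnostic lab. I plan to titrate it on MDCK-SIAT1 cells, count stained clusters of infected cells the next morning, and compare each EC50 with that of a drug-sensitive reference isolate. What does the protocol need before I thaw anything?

My instinct is to mix virus with antibody, adsorb, wash and add plain overlay. But there is at least one stalk antibody that gets most of its potency after adsorption. On these cells, washing it away raises its EC50 roughly 3- to 17-fold against some A(H1N1)pdm09 and A(H3N2) viruses. If ours behaves that way, I could report poor coverage because of my own wash.

So I need each dilution twice, once for the inoculum and once for the overlay. I will preincubate for 1 h at room temperature, with virus for 30 to 60 foci per well, then adsorb in 24-well plates for 1 h at 37°C. Next comes 0.5% Avicel in EMEM with the matching antibody concentration. After 16 to 20 h at 37°C, I will wash, fix, stain nucleoprotein and count clusters of five or more cells against untreated wells.

That EC50 will not distinguish blocked initial infection from blocked spread, so I will call it focus reduction under continuous exposure. All seven isolates get antibody in the overlay.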